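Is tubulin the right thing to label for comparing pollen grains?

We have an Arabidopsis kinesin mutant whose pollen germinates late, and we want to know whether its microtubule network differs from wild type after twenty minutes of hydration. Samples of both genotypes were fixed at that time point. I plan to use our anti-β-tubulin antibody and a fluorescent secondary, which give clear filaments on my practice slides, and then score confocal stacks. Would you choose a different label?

**Best answer:** Go ahead with the anti-β-tubulin staining. The trouble with tubulin in Arabidopsis grains arises when you express it as a fluorescent fusion for live imaging. Those fusions are largely diffuse, which is why a LAT52-driven, N-terminally tagged MAP4 microtubule-binding domain is preferred for movies. Your grains are fixed, and your antibody detects their endogenous tubulin, so no fusion protein is involved. Immunostaining is in fact the reference against which a live marker would be judged.

Process both genotypes together, with identical wall digestion, permeabilisation and antibody incubations. Collect stacks through whole grains at the same settings, and code the files so that you score them blind. Decide beforehand how to classify the arrays and exclude damaged grains, and report exclusions for each genotype. Use separate plants as your biological replicates.

Pollen labelling gives mixed results from lab to lab, so check your own preparation. A slide without primary antibody will reveal wall autofluorescence and nonspecific signal, and fresh wild-type grains treated with oryzalin before fixation should lose their filaments.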